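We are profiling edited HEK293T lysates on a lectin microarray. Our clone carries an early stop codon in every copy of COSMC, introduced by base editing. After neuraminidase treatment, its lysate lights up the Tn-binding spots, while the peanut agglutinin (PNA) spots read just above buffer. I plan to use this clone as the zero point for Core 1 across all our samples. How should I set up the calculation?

Set your zero with lysate from a C1GALT1 knockout of the same line, processed identically. Your clone may still make Core 1, because COSMC2, formerly considered a pseudogene, seems to be a weak substitute chaperone for that synthase. Subtracting the clone could erase real signal. Scan at a matched gain that resolves dim spots without saturating wild type, then calculate (sample − C1GALT1 knockout) / (wild type − C1GALT1 knockout). This gives relative PNA binding only. The backup is inferred from lectin staining, so test any excess by also deleting COSMC2.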